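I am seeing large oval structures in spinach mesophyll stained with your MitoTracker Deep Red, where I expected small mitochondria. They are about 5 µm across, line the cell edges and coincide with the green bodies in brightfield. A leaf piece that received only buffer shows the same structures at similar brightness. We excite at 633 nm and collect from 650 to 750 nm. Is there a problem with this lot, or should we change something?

Those are chloroplasts, and they do not indicate a faulty lot. Your buffer control shows that the signal is natural fluorescence. Chlorophyll is excited well at 633 nm and emits strongly around 680 nm and on past 740 nm, so it swamps Deep Red in your collection window.

I would switch to MitoTracker Orange CMTMRos, exciting at 543 or 561 nm and collecting at about 570 to 620 nm. Start with 200 to 500 nM for 15 to 30 minutes, then rinse in buffer. Dye crosses the cuticle poorly, so infiltrate it gently with a needleless syringe or peel off the lower epidermis, and image away from the damaged edges. If you only have a 488 nm alternative, MitoTracker Green FM collected at 500 to 540 nm works for live tissue, but it does not survive fixation well.

Look for moving dots and short rods about 0.5 to 2 µm long, often beside the chloroplasts and absent from the buffer control at identical settings. You can keep 650 to 750 nm as a separate chloroplast channel.

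If you must use Deep Red, try collecting only 650 to 665 nm or spectral unmixing with your unstained leaf as the reference, though chlorophyll may still dominate. To check the dye itself, stain onion bulb epidermis, which has no chloroplasts.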